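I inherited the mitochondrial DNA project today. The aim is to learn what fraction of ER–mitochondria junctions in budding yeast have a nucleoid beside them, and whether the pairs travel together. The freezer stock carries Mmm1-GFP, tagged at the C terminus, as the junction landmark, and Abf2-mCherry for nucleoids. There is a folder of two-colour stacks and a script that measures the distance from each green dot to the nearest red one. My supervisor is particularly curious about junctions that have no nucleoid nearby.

My first concern is whether every green dot belongs in the denominator. Mmm1 is an ER membrane protein, and with a C-terminal tag it forms clusters away from mitochondria, without detectable partner subunits, in roughly one cell in four. The script would tend to call these nucleoid-free junctions, contaminating exactly the class we care about. Healthy growth and ordinary dot counts would give me no warning. Abf2 cannot settle it because it does not outline the whole organelle, and I have no basis for trusting a dot because it is bright or stable.

I will therefore build a strain with endogenous Mdm34 tagged at its C terminus, keep Abf2, and add a blue matrix marker. I will collect stacks through entire cells, spaced 0.2–0.3 µm apart, and check each landmark against the matrix in single slices before measuring nucleoid distances. Adjacent signals qualify because ERMES is on the surface. A control with two tagged subunits can supply the cutoff.

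Should I have to keep Mmm1, it still needs the matrix marker and ideally a second subunit. I will retain only associated dots and record what fractions of dots I reject and of cells contain them. The old folder describes only Mmm1 foci.

For joint movement, I need mitochondrial association in every frame, with speeds of around 0.4 µm per minute expected. I will accept new dots after one minute, and mergers or splits only with a minute in each state, confirmed in one plane. Short tracks will set lower bounds on lifetime.

My sanity check is five or six dots per cell in glucose and around nine in ethanol–glycerol. A shortfall means looking at network shape, dot intensity and protein level before inferring lost tethers. The evidence behind these numbers is narrow and comes from W303, so I will measure strays in our stock. My conclusions will concern proximity to ERMES, leaving bridging, lipid transfer and other tethers open.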